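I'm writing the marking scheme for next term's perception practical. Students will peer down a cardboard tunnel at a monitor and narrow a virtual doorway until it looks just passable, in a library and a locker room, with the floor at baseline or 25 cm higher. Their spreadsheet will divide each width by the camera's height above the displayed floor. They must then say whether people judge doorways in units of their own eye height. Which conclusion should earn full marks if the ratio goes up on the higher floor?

That result alone wouldn't settle the question, because the spreadsheet's eye height may not be the one students experience. Seen through a tunnel, a screen scene can put apparent eye level well off the vanishing point, and lifting the floor lifts it too. Add a closing block to the practical:

1. Each student stays in position while the doorway is locked at 90 cm.
2. They slide a thin horizontal line to their own eye level six times for each room and floor, three from above and three from below. Shuffle the displays, with a blank one to show general bias.
3. The spreadsheet takes h, the average line's on-screen height above the current doorway base, and computes subjective eye height as h × virtual doorway distance ÷ distance to the upright monitor.
4. It divides width by each of the two eye heights and gives within-student changes with confidence intervals.

Scaling to subjective height is unproven, so don't make it the required answer. Give full marks for presenting both ratios, favoring that account only when its ratio is clearly more stable, and proposing to examine other size cues when both move.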